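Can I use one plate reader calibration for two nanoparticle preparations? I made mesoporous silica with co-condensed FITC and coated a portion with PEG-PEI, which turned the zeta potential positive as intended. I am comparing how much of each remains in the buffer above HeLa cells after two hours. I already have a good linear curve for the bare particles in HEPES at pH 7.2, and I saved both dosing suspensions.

You need a curve for each, and you should dissolve the particles before reading them. This coating can leave FITC silica around 5 to 20 times less fluorescent in neutral buffer, so your existing curve could make most of the coated dose seem to have disappeared. The positive zeta potential is no promise of brightening. PEI may hold protons near the dye, although that mechanism is unproven and the range comes from sparse data.

Check your own batch by reading both preparations at the same silica concentration and gain. Their relative brightness is (coated − blank)/(bare − blank).

For the assay, serially dilute each saved suspension in buffer taken from untreated cells. Adjust those standards, your samples and the blanks to 1 M NaOH and rock them overnight. The released dye then experiences the same alkaline conditions in every tube. Read with 490 nm excitation and 520 nm emission, subtract the blank, and divide by that preparation's slope.

Bear in mind that the result includes any free label, and that material missing from the buffer has not necessarily entered cells.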